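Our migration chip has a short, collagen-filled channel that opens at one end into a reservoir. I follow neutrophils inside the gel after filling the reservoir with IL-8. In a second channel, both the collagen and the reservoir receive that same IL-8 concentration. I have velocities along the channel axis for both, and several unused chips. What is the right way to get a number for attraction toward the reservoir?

Run those spare chips before subtracting anything. Your second channel may still have a gradient toward the reservoir if collagen adsorbs IL-8, so using it as zero could cancel real attraction.

Add channels without IL-8 and channels with it only in the gel. Taking velocity toward the reservoir as positive, calculate v(reservoir only) − v(no IL-8), and confirm that gel-only cells head away from the opening. Use the matched channel to measure the speed increase over untreated cells. Report its drift too, since the sparse evidence comes from droplets and the mechanism is unproven.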